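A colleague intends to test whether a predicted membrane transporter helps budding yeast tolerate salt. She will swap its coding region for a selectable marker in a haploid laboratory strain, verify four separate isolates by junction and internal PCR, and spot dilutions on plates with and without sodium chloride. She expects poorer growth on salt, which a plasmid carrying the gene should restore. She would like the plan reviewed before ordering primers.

The main question for this review is whether an isolate could pass her PCR tests and still mislead her about the transporter. Had she chosen a heterozygous diploid, that would call for a genome comparison with the parent. Removing both alleles in such a strain sometimes yields only isolates that have also become homozygous along most of the chromosome. Deletion PCR cannot see this, and salt sensitivity could then come from either change.

However, she is starting from a haploid, which has no second homolog with different alleles. Loss of heterozygosity cannot occur, so there is no reason to add marker genotyping or allele-fraction plots.

Her existing controls suit the experiment. The junction reactions place the marker, and the internal reaction tests for a surviving copy of the gene. Suppressors and aneuploidy remain possible, as in any knockout, which makes the separate isolates and plasmid rescue worth keeping.

The plan is approved as written, and she should order the primers.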